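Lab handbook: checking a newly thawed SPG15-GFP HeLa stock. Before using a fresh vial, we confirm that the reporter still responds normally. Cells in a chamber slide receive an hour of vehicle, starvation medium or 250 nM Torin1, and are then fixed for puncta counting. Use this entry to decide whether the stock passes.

1. Stain mTOR and LAMP1 in every chamber. Both treatments silence mTORC1, but starvation dislodges it from lysosomes while Torin1 locks it there.
2. Compare each treatment's puncta count with vehicle. Expect a gain with starvation and a drop with Torin1, possibly because retained mTORC1 keeps AP-5/SPG11/SPG15 away. That mechanism is unconfirmed, and RAPTOR knockdown would test it.
3. Pass stocks that show both responses, even if Torin1 leaves almost no puncta. Losing the basal signal is normal, so requiring the drug to imitate starvation would reject good cells.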